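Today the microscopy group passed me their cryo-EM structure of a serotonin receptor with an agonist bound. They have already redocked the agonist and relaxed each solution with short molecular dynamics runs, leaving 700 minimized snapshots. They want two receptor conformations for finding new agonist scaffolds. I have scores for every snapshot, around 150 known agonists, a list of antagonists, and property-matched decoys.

Does agreement with the experimental pose help me choose? It tells me which snapshots describe this agonist credibly. My job, though, concerns other molecules entering the vacated site. Dynamics adapts side chains to whatever pose is present, so even a snapshot that has lost the amine's ionic contact could suit another scaffold. I can't discard on that basis.

I'll take the leading 25 by the sum of normalized docking and protein-quality scores, then turn each into a per-residue fingerprint of hydrophobic, aromatic, ionic and hydrogen-bond contacts. Hierarchical clustering on Jaccard distance, initially cut at 0.6, should give me a handful of binding patterns. I want the best-scored example of every pattern, even those seen once.

Those and the original cryo-EM model each get three docking runs, with each compound's best score kept. I'll compare early agonist retrieval against decoys and separately against antagonists, then split it by scaffold so my two picks cover the chemistry we want.

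The support for this is narrow and crystal-based. I should withhold some agonists now to see whether my picks hold up.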